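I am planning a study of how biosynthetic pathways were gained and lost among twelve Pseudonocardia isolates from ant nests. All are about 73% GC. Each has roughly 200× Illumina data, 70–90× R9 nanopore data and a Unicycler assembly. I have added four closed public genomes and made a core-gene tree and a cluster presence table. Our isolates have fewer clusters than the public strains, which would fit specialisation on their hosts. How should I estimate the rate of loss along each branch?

First verify the zeros in your table, because the model will treat each one as biology. Unicycler depends on an Illumina graph, and at this GC content it can inherit gaps large enough to remove several clusters, sometimes around a tenth of a genome. Comparing such assemblies with closed genomes could create your whole pattern.

1. Rebuild all twelve genomes from nanopore reads only, using Canu. Check with read subsets that size and contiguity reach a plateau, since your lower depths may be only just enough.
2. Run Pilon with each isolate's Illumina data. Uncorrected R9 indels can put both false zeros and false ones into the table. Do not score pseudogenes in regions without uniquely mapped short reads.
3. For each isolate, align old and new assemblies and find (long-read length − hybrid length) / hybrid length, leaving out contaminants and repeated contig ends. Recovered DNA with usual long-read depth and sparse short reads implicates library bias. Some labs obtain almost complete hybrids and others do not, with little evidence at your GC, so check every isolate.
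4. Annotate both versions and group clusters by nucleotide alignment, which tolerates frameshifts. Review split and contig-end calls so that each pathway counts once.
5. For every remaining zero, map that isolate's raw long reads to a genome carrying the cluster. Score presence if coverage runs throughout. Score absence only if the long-read assembly lacks it and there is no cluster-specific coverage, preferably with reads connecting the flanks.
6. Code anything unresolved as missing data, and describe it as "not detected in this assembly", giving the method.

Now fit a two-state likelihood model with separate gain and loss rates, and use stochastic mapping to estimate losses per branch. Repeat with the unknowns set to present and then absent. If the deficit survives, specialisation becomes worth testing.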